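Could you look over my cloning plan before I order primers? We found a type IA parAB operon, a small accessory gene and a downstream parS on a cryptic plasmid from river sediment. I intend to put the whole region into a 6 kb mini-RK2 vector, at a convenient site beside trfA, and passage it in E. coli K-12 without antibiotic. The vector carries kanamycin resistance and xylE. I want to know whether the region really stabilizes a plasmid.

Change the construct first. ParB loads at parS and spreads along DNA, so it could silence trfA or your marker and make a functional cassette look inactive. Terminators will not stop it, and a spacer is unreliable because ParB can travel several kilobases. I would confine it with DNA-bound LacI.

1. Check that your strain rapidly loses the empty vector. Mini-RK2 can be almost completely stable. If yours is, weaken the trfA promoter and repress it with KorA and KorB, leaving out IncC.

2. Build the insert in this order: lac operator, cloning site, complete operon with its promoter and accessory gene, parS, cloning site, lac operator. Use symmetric, high-affinity operators. The origin, trfA, kanamycin marker and xylE all belong outside them.

3. Put lacIq on the backbone. This is the step that matters most, because the host's LacI supply is not enough. With operators alone, a good cassette may be lost from nearly all cells within 20 generations, whereas with extra repressor most cells may keep it.

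4. Use media without IPTG or other lac inducers, which release LacI. If you later need IPTG to express the cassette, titrate it, starting around 0.02–0.2 mM, since more may weaken the barrier.

5. Prepare empty and cassette-bearing vectors, each with and without lacIq. Passage three independent cultures of each without antibiotic, and plate nonselectively at 0, 20 and 40 generations.

6. Divide plasmid-bearing colonies by all colonies to get retention. Score with xylE, confirm by replica plating onto kanamycin, and measure copy number by qPCR.

If the cassette beats its matched empty vector only when lacIq is present, spreading was probably masking its activity. The design has had little testing, and blocked spreading is an inference from retention, so keep all four constructs and repeat the controls if you change hosts.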